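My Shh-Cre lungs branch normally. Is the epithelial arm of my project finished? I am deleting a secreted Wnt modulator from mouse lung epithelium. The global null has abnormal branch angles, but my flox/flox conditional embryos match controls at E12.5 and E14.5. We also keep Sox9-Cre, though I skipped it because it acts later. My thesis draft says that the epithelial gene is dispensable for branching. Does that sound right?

Not yet, and the Sox9-Cre cross is worth doing. A later driver can expose a branching defect that an earlier one misses, because timing says little about how completely a particular allele is deleted. Any epithelial cells spared by Shh-Cre could be secreting your protein for their neighbors.

Measure loss in both crosses during branching, using sorted epithelium or an in situ probe inside the floxed exon. Include Cre-only controls. Score angles and normalized spacing of identified branches at several stages, and report the fraction of embryos affected. With Sox9-Cre, concentrate on later generations, since primary branches may be spared.

If only Sox9-Cre gives a defect, compare deletion efficiencies and exclude an effect from airway cartilage precursors, which also express Sox9. Neither driver is known to be generally better, and labs report mixed results, so check both with your allele.

Until near-complete loss is shown, your thesis should read: "No branching defect was detected in Shh-Cre; flox/flox lungs at E12.5 or E14.5. Because deletion may be incomplete, this does not exclude an epithelial requirement."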